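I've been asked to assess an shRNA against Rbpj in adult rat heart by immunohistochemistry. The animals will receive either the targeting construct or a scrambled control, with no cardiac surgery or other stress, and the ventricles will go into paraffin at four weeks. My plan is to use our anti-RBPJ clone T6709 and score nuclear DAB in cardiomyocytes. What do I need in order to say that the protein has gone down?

A hasty report would credit the shRNA for pale nuclei that might be equally pale without it. In resting adult mouse heart, T6709 barely stains even though RBPJ is present. Injury brings up a strong signal with little change in total-RBPJ staining, perhaps because the clone recognizes the Notch-activated complex. Labs don't all get the same result, and mine are rats, so I need to see what happens in our material.

I'll stain adjacent sections of scrambled-control heart with T6709 and a total-RBPJ antibody, trying Cell Signaling's rabbit monoclonal first. My starting conditions for the rabbit antibody will be pH 9 heat retrieval, a 5% BSA block and 1:300 overnight at 4 °C. Each stain gets a no-primary control, particularly as the anti-rat secondary for T6709 can bind the tissue's own IgG.

Above all, control cardiomyocyte nuclei must stain clearly, and the signal must disappear in known knockout cells. I'll score the knockdown with the rabbit antibody once it passes both checks, and drop T6709 unless it passes them too.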